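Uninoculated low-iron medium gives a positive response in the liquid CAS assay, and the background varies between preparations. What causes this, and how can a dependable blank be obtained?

The likeliest cause is a medium component pulling iron from the dye, usually phosphate or citrate. Small differences in composition, autoclaving and pH then make the background vary.

To find it, test each ingredient at working strength against water, along with complete medium before and after autoclaving.

- If phosphate or citrate responds, omit citrate, reduce phosphate to about 0.3 g/L of potassium dihydrogen phosphate, and buffer with PIPES or MOPS. Check the trace element mix for EDTA too.
- If peptone, yeast extract or casamino acids respond, use less, stay with one lot, or substitute defined nutrients.
- If only autoclaved medium responds, filter-sterilize the sugar separately, since heating produces reducing and chelating compounds.
- If the response follows pH, bring samples and blanks to about 6.8, because CAS is also a pH indicator.

For the blank, incubate uninoculated medium from the same batch alongside the cultures. Mix each 1:1 with the same CAS reagent and read triplicates at 630 nm after a fixed time, such as 60 minutes. Report the absorbance decrease as a percentage of the blank. Include a water control, since a badly bleached blank leaves too little range for correction.

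If the medium cannot change, dilute samples and blanks equally, or use the ferric perchlorate assay for hydroxamates and the Arnow assay for catechols.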